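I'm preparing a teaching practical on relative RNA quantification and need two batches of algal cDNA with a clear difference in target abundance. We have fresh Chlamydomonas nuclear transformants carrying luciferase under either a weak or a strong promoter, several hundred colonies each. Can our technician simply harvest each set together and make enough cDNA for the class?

Have your technician test about 160 colonies per promoter for luciferase and, if few glow, extract RNA from each set's five brightest after retesting. Whole-plate harvests are often dominated by non-expressers, since anything from under 5% to roughly 80% express. Background can then erase a qPCR difference that luminescence readily shows. Tell students they are comparing top expressers, and supply the expressing fractions separately. This risk is thinly documented and findings vary between laboratories, so check before class that the mRNA difference follows activity.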